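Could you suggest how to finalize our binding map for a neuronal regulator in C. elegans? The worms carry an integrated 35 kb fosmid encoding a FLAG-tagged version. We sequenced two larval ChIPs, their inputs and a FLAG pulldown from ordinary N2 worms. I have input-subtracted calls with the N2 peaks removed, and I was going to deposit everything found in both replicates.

Withhold every call within the fosmid's full genomic coordinates first. Reads from the added copies map there, and subtraction can leave inflated background that passes as binding. N2 lacks those copies and both replicates share them, so neither safeguard settles the matter.

Learn the motif from peaks elsewhere. Reinstate a withheld call only with separate support, such as a strong match at a clear summit, provided random windows in that interval rarely match. Deposit the interval and your decisions with the map, labeling the remainder unresolved, since some could be real.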